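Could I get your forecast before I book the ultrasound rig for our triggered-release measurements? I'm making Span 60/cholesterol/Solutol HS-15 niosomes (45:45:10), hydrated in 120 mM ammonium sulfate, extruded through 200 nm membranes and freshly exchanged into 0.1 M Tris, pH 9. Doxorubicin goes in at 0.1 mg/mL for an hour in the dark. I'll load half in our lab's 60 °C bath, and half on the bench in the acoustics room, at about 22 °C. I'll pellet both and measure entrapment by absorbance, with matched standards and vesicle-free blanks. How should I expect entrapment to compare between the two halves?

The usual reason to load at 60 °C is that Span 60 forms a tight bilayer which admits drug slowly when cool. With 45% cholesterol, though, its melting transition is largely smoothed out. At pH 9 much of doxorubicin's amine is also unprotonated, so an hour at 22 °C should allow substantial uptake. Heat will speed entry, but the bench sample is unlikely to be shut out.

What matters more is whether the gradient lasts the hour. Your 120 mM ammonium sulfate has to accommodate less than 0.2 mM drug, but it also faces 100 mM Tris, much of it neutral base. Tris crosses a cool, ordered membrane slowly. At 60 °C, especially with Solutol present, it should enter much faster and take up protons while ammonia escapes. The interior then loses acidity, and any sulfate leakage weakens trapping further. The heated vesicles could load quickly and then give drug back.

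Warming also lowers the pH of Tris, to roughly 8 in your bath. That narrows the gradient without making the drug safe, because doxorubicin degrades in warm, mildly alkaline solution even in darkness. Some loss is possible on the bench at pH 9 too, but drug that reaches an interior which stays acidic is protected. Matched standards can compensate for altered absorbance, although they cannot restore lost drug or perfectly mimic that protection.

Could pelleting manufacture a difference? Free doxorubicin can aggregate or stick to tubes at alkaline pH and pass for entrapped material, but your vesicle-free blanks should reveal that, so it does not alter my forecast.

I expect the 22 °C half to entrap at least as much as the 60 °C half, and probably more. I am moderately confident of the direction and much less sure of the gap, since it depends on how permeable this particular bilayer is to Tris. Book the rig around loading in the acoustics room, and run your comparison as planned.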